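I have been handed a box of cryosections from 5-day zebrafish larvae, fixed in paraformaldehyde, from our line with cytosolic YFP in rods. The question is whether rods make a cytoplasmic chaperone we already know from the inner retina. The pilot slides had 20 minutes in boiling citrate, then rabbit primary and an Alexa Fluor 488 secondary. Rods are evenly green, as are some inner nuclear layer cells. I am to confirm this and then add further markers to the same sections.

Before confirming anything, I need to know where that green comes from. Boiling citrate can quench GFP, but rod YFP can survive it, and lithium borohydride too. YFP shares the 488 channel, so it could be the entire rod signal. Even filling proves nothing, since reporter and chaperone are both cytoplasmic. Rod expression is undetermined. The inner cells lack the reporter and may be real positives if the antibody validates.

The evidence for survival is qualitative, from a few larval lines, and other labs' results are mixed, so I will start by testing ours.

1. I will image unstained sections before and after our exact retrieval (10 mM sodium citrate, pH 6, about 100°C, 20 minutes) at the staining exposure. A treated non-transgenic sibling will show the autofluorescence.
2. Unless the rods fall to that background, green belongs to YFP in every round, and the chaperone moves to Alexa Fluor 647. This is the change that matters most, and it gives me a rod marker for free.
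3. I will test each dye's removal separately. Lithium borohydride at 1–2 mg/ml for 30 minutes under white light should bleach CoraLite dyes, but may only reduce 647. Alexa Fluor 555 needs 20–30 minutes in citrate at 60°C. I will image for carryover before restaining.
4. Weak targets go first and persistent labels last. Since our primaries are all rabbit, I will use a secondary only in round one and direct conjugates afterwards, aligning rounds on DAPI.
5. My no-primary slide must come from the YFP line, because a wild-type slide cannot reveal surviving reporter.

I will report the chaperone in rods only if it appears there in far-red, or in non-transgenic siblings, and disappears when I omit the primary.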